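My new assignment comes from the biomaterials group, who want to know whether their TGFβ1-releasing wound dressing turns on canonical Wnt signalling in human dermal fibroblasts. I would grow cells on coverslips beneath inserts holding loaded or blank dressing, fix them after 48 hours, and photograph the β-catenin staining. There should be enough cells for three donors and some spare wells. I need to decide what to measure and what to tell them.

If I scored only the nuclei, I couldn't tell pathway activation from a cell that simply contains more β-catenin. In the intestinal fibroblast line CCD-18Co, two days of TGFβ raises the protein in both compartments without starting canonical transcription. Laboratories don't all find this, and it isn't established for skin cells or the dose a dressing delivers, so I'll build the check into the experiment.

1. For each donor, I'll set up blank dressing, loaded dressing, and blank dressing plus 5 µM CHIR-99021, keeping serum identical. CHIR-99021 will show whether I can detect Wnt transcription.
2. I'll take coverslips and RNA at 6 hours as well as 48, since an early burst could be over by the endpoint.
3. Separate wells will get APC siRNA or non-targeting siRNA for 48 hours, as the positive control for the imaging.
4. I'll stain for β-catenin with DAPI and a whole-cell marker, keep secondary-only coverslips, and use fixed microscope settings. Removing the nuclear mask from the cell mask will give me the cytoplasm.
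5. For every cell, I'll compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), with backgrounds from the secondary-only coverslips. If both compartments double, this ratio stays put.
6. I'll compare loaded with blank within each donor's experiment, and show the two intensities next to the ratio.
7. I'll measure AXIN2 mRNA, which will carry the most weight. An active β-catenin antibody or LEF1 and TCF7 primers won't do, because those markers rise in the intestinal cells without activation.

If CHIR-99021 doesn't induce AXIN2, or APC knockdown doesn't shift the ratio upward, I'll fix the assay before believing a negative. If the loaded dressing induces AXIN2, I'll call activation likely whatever the images show and run TOP/FOP to confirm. If the controls respond and the dressing brightens nuclei without raising either readout, I'll tell the group that it causes β-catenin accumulation with no detectable canonical activation.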